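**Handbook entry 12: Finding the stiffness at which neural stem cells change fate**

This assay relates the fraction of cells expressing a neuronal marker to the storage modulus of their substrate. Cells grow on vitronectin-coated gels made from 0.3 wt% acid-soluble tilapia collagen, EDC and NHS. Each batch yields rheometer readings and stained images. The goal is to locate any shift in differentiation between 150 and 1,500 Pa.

Most newcomers reach for an NHS:EDC molar ratio of 0.5, but the resulting irregular stiffness steps could hide the shift.

1. Keep the ratio at 0.1, so stiffness increases predictably.
2. Spread EDC across 22–100 mM, because 10 mM gels are unstable and higher doses reach a plateau.
3. Leave out neutralizing buffer, because fibrils would cloud the gels and change the structure cells encounter.
4. Calibrate each lot at 22, 50 and 100 mM, since lots can differ, and interpolate between neighbors.
5. Plot differentiation against measured modulus, because stiffness is not proportional to dose.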